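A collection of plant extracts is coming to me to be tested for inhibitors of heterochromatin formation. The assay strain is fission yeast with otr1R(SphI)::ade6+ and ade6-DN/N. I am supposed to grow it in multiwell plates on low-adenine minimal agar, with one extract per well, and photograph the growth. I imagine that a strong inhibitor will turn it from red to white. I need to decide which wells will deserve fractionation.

Before defining a hit, I need to see what total loss of H3K9 methylation looks like in these wells. On low-adenine YES, clr4∆ is pink with our ade6 deletion and paler with the ade6-m210 missense allele. If that carries over, even a perfect Clr4 inhibitor would fail a white cutoff. The effect is known for mutants on YES, and labs differ in what they see, so for extracts on minimal agar it is a reason to check.

Each plate will get solvent-only wells of the parent, clr4∆ with the same reporter and allele, and a native ade6+ strain. If clr4∆ is distinctly pinker than ade6+, its shade becomes my target. Otherwise, I will follow up every pale well.

I won't read extra whiteness as extra potency. Some mutants turn nearly white while keeping subtelomeric heterochromatin, and cells that cannot make pigment can be white with a silent reporter.

I will reserve the whiter wells for separate follow-up, and fractionate first the extracts that mimic clr4∆ and raise reporter RNA by RT-qPCR.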